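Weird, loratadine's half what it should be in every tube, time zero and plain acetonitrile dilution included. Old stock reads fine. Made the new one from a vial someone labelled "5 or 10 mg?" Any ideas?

Most likely the vial held 5 mg and you made it up as 10 mg. A twofold shortfall in plain acetonitrile rules out metabolism and protein binding, and the old stock reading correctly clears the instrument.

1. To confirm, dilute both stocks identically in acetonitrile and inject them back to back, in triplicate. A ratio near 0.5 fits the vial explanation.
2. Check your preparation notes, since doubling the solvent or slipping on an intermediate dilution would look the same. If fresh dilutions of the two stocks agree, just remake the working solution.
3. If the ratio wanders or you see solid, sonicate and retest, as incomplete dissolution is the remaining possibility.

For the next run, use the old stock or weigh fresh powder from a properly labelled bottle. About 3.83 mg/mL in DMSO gives 10 mM. If material is short, assign the new stock a concentration against the old one, which is fine for exploratory work.

Your existing percent remaining and half-life results are probably usable, because each sample is compared with its own time zero, provided you were well below Km. Record the actual starting concentration, and recalculate anything that depends on it, including samples read against standards made from the new stock. Relabel that stock now, before anyone borrows it.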